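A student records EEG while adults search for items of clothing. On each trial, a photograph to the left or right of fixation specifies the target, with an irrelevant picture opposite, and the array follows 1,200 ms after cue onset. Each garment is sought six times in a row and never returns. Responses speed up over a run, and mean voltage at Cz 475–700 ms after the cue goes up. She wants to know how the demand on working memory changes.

**Question 1. Does the higher voltage show greater demand, and how should she decide?**

It does not show that by itself. Voltage rises when a positivity grows, but also when a negativity shrinks. Object photographs tend to evoke a negative slow wave in the interval normally assigned to the late positive component (LPC). Mislabelling it would imply mounting effort despite improving performance.

She should use averaged mastoids and a 200 ms pre-cue baseline, pool sides and repetitions, plot Fz, Cz and Pz separately, and map 475–700 ms. A centroparietal positivity favours an LPC, while a lasting frontocentral negativity favours the slow wave. The map is essential because polarity varies with the reference.

**Question 2. Suppose she finds the negativity. How should she measure and test it?**

For each person and presentation, she takes signed mean Cz voltage over 475–700 ms, avoiding positive peaks and rectified area. She separately measures the N2 (200–250 ms, Cz), associated with novelty, and the N400 (350–450 ms, sites from the collapsed map), associated with semantic familiarity.

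She then runs a repeated-measures ANOVA with Greenhouse–Geisser correction, keeping presentations 1 and 2 apart even if later ones need pooling. Finally, she subtracts presentation 1 from the mean of the rest. A positive answer means the slow wave became smaller.

**Question 3. What else does a conclusion about memory require?**

If the slow wave matches the N400 in repetition pattern and scalp distribution, it may reflect lingering familiarity. Its label rests on slim evidence, and it is not a pure load measure. She should therefore check whether better performance accompanies declining contralateral delay activity, computed as contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. She must leave out 200–300 ms, where the N2pc grows after an object's first appearance. The frontal P170 may not change, so she cannot depend on it to confirm transfer to long-term memory.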